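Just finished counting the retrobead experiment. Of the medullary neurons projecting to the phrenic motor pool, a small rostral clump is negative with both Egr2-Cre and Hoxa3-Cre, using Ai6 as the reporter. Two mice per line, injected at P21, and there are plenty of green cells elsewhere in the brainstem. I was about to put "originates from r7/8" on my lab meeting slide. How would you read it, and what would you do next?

I'd leave r7/8 off the slide and write "not labeled by Egr2-Cre or Hoxa3-Cre; caudal r6 untested." The usual Hoxa3-Cre transgene covers r5 and rostral r6 but misses caudal r6, and Egr2-Cre marks r3 and r5, so caudal r6 neurons would look just like your clump, despite green cells elsewhere. An r4 or r7/8 origin also remains open. If yours is a knock-in labeling r5 and everything caudal, a negative actually argues against r7/8.

First, confirm the allele and map the clump in your existing sections. Lying between the Egr2-labeled r3 and r5 territories favors r4, while being surrounded by Hoxa3-labeled neurons raises the possibility of patchy recombination.

Because neurons migrate, follow up by tracing about three mice with MafB-Cre, which covers all of r5 and r6, and Ai6. Verify coverage at E11.5, as the edge can vary. Labeling by MafB-Cre alone suggests caudal r6, provided the neurons do not switch on MafB later. If that is negative, test r4 with an r4-specific Hoxb1 enhancer Cre, and r7/8 with a validated Hoxb4- or Hoxd4-based driver.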